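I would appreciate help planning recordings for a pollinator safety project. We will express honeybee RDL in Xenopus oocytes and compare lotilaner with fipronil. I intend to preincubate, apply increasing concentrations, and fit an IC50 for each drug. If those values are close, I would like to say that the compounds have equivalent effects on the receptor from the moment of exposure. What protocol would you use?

Antagonists with similar IC50s can push the first response in opposite directions. On unexposed wild-type Drosophila RDLac, fipronil inhibits at once, while 100 nM lotilaner given with 1 μM GABA lifts the first peak by an average of roughly 30% and lowers the second by a similar amount. Preincubation leaves that first encounter unrecorded, so your claim needs its own experiment.

1. Determine the bee receptor's GABA curve and pick a concentration no higher than about EC10 to keep desensitization small.
2. Take oocytes that have never contacted either drug. As starting conditions, use −80 mV and five 30-second GABA applications at one-minute intervals. The closing responses must be reproducible and well above noise.
3. Go directly to GABA plus 100 nM lotilaner for two or more applications, allowing no drug into the chamber beforehand.
4. Treat separate cells with 100 nM fipronil or 100 nM inactive enantiomer of verified chiral purity. Look for first-pulse block with the former and a mean within about 10% of baseline with the latter. Stay with wild-type receptors, since resistance mutations can blunt fipronil's first-peak effect.
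5. Scale every peak and 30-second current to the same oocyte's fifth baseline response. Average about ten oocytes for each application number, never merging the first with the rest.

Is this certain to reveal an overshoot if the bee receptor can produce one? No. These conditions reveal it on fly RDLac, but it remains to be shown on other receptors or at other concentrations. A negative result will cover only the conditions you use.

Add these recordings to your IC50 work. If lotilaner's first peak is no larger than the enantiomer's and later ones shrink, describe ordinary onset under those conditions. If it grows before inhibition sets in, report that with the IC50 and drop the claim of equivalence.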